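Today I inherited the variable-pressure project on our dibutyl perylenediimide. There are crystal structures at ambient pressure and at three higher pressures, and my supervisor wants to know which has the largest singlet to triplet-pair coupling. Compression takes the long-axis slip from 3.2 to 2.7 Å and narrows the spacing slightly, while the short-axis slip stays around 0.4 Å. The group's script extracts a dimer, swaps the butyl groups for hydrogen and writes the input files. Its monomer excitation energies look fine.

Good monomer energies tell me little about what happens between molecules. Across this slip range, part of a butyl group probably sits over the adjacent π core, and the script throws it away. That can alter the coupling by up to a factor of about two even with the cores fixed. I cannot count on cancellation just because the compound is the same throughout. The contact shifts with packing, and the error can change sign. Switching to methyl would still remove it.

I will begin with the four unedited dimers and note which chain atoms approach the partner's core carbons. Then I will change the script to retain the chain through those atoms, keeping ethyl at the very least. Each pressure gets its own measured chain orientation, slips and spacing.

Next come the five monomer states, namely ground, excited singlet, triplet, cation and anion, for which I will try CASSCF(8,8). Both charge-transfer configurations must be mixed into the singlets and separately into the triplet pair, as they usually supply most of the coupling. Calling the resulting states i and f, I will put their Hamiltonian and overlap elements into V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). I want this for the bright and dark excitons alike.

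I should not assume ethyl is enough. The case for it is slim and purely computational, and compression might bring later carbons into contact. For every structure with contacts, I will compare against intact butyl at one inexpensive level, lengthen the fragment where V disagrees, and reuse whichever model passes.

I will name a best pressure only if its lead comfortably exceeds the remaining trimming error. If my supervisor also wants rates, I will compare V² exp(−ΔE/2kT), with ΔE being the triplet-pair energy less the singlet energy after including dynamic correlation.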